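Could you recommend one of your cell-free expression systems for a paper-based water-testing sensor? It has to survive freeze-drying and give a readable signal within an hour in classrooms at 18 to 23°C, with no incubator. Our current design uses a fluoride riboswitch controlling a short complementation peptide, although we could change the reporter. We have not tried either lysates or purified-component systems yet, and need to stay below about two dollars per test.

I would choose an E. coli lysate that supports native RNA polymerase transcription, though I can't point to a specific catalogue product. Lysates freeze-dry well, and fluoride riboswitches have worked in them. One hour at 18°C is the difficult requirement, so test that first.

1. Keep the short peptide, which is quick to make, and supply its partner preformed. LacZ alpha with omega fragment and about 0.6 mg/mL CPRG gives a yellow-to-purple readout, but needs lysate lacking LacZ activity.

2. Start with a strong sigma-70 promoter and 5 to 20 nM plasmid, since T7 polymerase can disrupt switching.

3. Freeze-dry 2 to 3 µL on BSA-blocked paper discs, comparing 0, 25 and 100 mM sucrose. Store in foil with desiccant. That volume should generally fit your budget, especially with homemade lysate.

4. Test dried discs at 18°C with 0, 1, 2, 4 and 10 ppm fluoride. Include blank and fluoride-spiked controls in class.

If color develops too slowly, have students warm the sealed test in their hands. HiBiT with LgBiT is more sensitive but needs a camera and dark box. Try a purified system only if lysate degrades your peptide, because it costs more and needs added E. coli RNA polymerase holoenzyme.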